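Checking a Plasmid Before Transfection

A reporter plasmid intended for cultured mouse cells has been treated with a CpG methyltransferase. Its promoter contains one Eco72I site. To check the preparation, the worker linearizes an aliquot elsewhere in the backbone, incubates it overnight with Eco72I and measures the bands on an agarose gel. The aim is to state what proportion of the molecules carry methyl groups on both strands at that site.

The intact fraction can overstate this proportion, because it includes some hemimethylated molecules, which carry a methyl group on only one strand. At 1.8 units per pmol of duplex for 16 hours at 37 °C, Eco72I cuts unmethylated DNA completely and spares nearly all fully methylated DNA. Hemimethylated DNA is very roughly half cut, whichever strand is modified. Even a methyl group beside the cleaved bond gives only partial protection.

That half is a rough estimate for short duplexes at one dose and time. It cannot be treated as a rate ratio, since the unmethylated reaction has already finished. Neither catalog labels nor unit calculations supply the value for a plasmid, so proceed as follows.

1. Anneal oligonucleotides matching the site and its flanks into four duplexes: unmethylated, top-methylated, bottom-methylated and fully methylated.
2. Starting from the conditions above, find a digest that completely cuts the first and spares the last. For plasmids with several sites, track units per site and make controls for each context.
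3. Measure h, the fraction of each hemimethylated duplex cut. A 20% polyacrylamide gel with 8 M urea resolves the products but scores nicked strands as cut. Because the plasmid assay detects double-strand breaks, take h from a native gel. Check it in a longer substrate if the decision is close.
4. Digest the plasmid under matching conditions and measure its cut fraction, C. Approximately, C = N + hH, where N and H are the unmethylated and hemimethylated fractions. Report incomplete methylation as lying between C and C/h, capped at 100%. If h is 0.5, a preparation that is 92% intact is about 84% to 92% fully methylated.
5. Confirm that methylation-dependent MspJI cuts the preparation and spares an unmethylated control, such as a PCR copy. This establishes that methylation is present, though it cannot alone show that both strands carry it.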